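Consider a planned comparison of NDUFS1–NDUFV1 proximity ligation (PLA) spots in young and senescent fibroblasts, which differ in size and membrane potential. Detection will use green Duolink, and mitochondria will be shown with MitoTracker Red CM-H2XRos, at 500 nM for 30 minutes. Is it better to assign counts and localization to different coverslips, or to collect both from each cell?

Collecting both is economical, but assumes that marking a structure leaves the assay within it undisturbed. Where that assumption fails, groups that retain unequal amounts of marker may be biased unequally.

These fibroblasts may retain different amounts of MitoTracker, since uptake depends on potential. An uneven undercount could then pass for an effect of senescence.

Different coverslips are the sounder choice, because loading this dye can diminish PLA counts. The effect is sparsely documented and unexplained. Seed paired sets for both populations and process them together. Count whole-cell projections from the set without MitoTracker, using dye-free negative controls to fix the threshold. Locate spots in single planes of the stained set. Because potential differs, measure mitochondrial content by immunofluorescence on further coverslips, and if it changes, report counts both per cell and per unit of content.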